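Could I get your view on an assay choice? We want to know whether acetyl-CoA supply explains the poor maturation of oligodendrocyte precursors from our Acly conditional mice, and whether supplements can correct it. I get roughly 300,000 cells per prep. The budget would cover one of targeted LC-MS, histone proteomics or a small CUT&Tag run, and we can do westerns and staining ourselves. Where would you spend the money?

I would buy targeted LC-MS, since it alone measures acetyl-CoA directly. Your cell numbers are marginal, so request a sensitivity pilot and expect to pool about three preps per sample.

1. Compare control and knockout cells with and without acetate (1 to 5 mM), aiming for four independent replicates.
2. Harvest 24 to 48 hours into differentiation, before the populations diverge. Quench immediately in the facility's cold extraction solution with a labelled internal standard.
3. Assess H3K27ac, ACSS2 and MBP yourselves, and try albumin-bound fatty acids plus cholesterol to test for lipid shortage.

If acetate restores both acetyl-CoA and maturation, you have a strong case. Restoring only acetyl-CoA would not rule out your idea, since acetate and ACLY may feed separate pools that whole-cell LC-MS cannot distinguish. In that case, test whether wild-type ACLY rescues and a catalytically dead version does not.

If the pilot fails, switch to H3K27ac CUT&Tag with a spike-in, which needs only about 50,000 cells. Histone proteomics is better only if you need to identify the affected residues.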